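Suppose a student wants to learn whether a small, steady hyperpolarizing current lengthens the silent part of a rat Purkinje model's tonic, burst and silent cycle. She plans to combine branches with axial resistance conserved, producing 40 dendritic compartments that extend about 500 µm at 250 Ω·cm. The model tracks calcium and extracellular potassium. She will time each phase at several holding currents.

**1. Which detail decides whether her reduction is suitable?**

The deciding detail is the 40 compartments extending about 500 µm. At that size and resistivity, a plainly collapsed Purkinje model still passes through all three phases. Much heavier collapse, down to three dendritic compartments, leaves a short tree and eliminates tonic firing. That is when a modeler inserts a long, thin, active coupler and refits potassium accumulation to recover the cycle. Her design is large enough to need no such rescue.

**2. How should she construct it?**

She retains the soma and divides the tree into 40 consecutive sets of branches. For a set with radii rᵢ and lengths lᵢ, the replacement cylinder has radius R = √(Σrᵢ²) and length L = Σ(lᵢrᵢ)/Σrᵢ. Each cylinder inherits the smooth or spiny membrane properties of the region it represents.

Combining branches discards surface area, so she sums 2πRL over the cylinders and divides the original dendritic area by that sum to obtain C. She then scales up dendritic capacitance, calcium shell depth, and the densities of channels, pumps and exchangers by this factor. Any later change of geometry requires a fresh C.

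Potassium accumulation gets its own fit. Her first guess is the original rate coefficient divided by C, and her target is the detailed model's tonic duration.

**3. How does she get her answer about holding current?**

As with any reduction, she compares the two models at baseline and under one shared perturbation, for which a holding current is the natural choice. She then runs the smaller model at each current, discards the initial settling period, and averages each phase's duration over several cycles. Comparing silent durations with the zero-current value answers her question. She should proceed with the ordinary 40-compartment collapse and add no coupler.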